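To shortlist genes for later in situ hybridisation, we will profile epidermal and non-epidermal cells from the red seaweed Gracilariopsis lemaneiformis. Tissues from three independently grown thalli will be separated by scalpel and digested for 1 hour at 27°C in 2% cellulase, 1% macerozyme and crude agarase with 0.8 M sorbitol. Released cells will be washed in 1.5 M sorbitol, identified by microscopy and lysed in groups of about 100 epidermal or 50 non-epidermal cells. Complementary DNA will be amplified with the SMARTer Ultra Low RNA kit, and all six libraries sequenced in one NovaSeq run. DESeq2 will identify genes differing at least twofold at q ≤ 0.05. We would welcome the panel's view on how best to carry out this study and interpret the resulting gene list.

The design is suitable for building a shortlist, and the study should go ahead. Genes passing the thresholds can be read as candidates for enrichment in epidermal or non-epidermal cells.

The small input raises the question of whether amplification could manufacture differences. Pools of 50 to 100 cells should supply very roughly hundreds of picograms to a few nanograms of RNA, which is the scale this kit is made for. Amplification does favour some transcripts, but each gene is compared with itself through the same chemistry, so that bias largely cancels. Random losses mainly affect rare transcripts and increase scatter among replicates, which DESeq2 takes into account. To create a convincing false hit, the distortion would have to exceed twofold and follow cell type across three independent thalli. That is unlikely for reasonably expressed genes, and the twofold difference in cell number is too modest to change this. The likelier cost is that some weakly expressed markers will be missed.

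In carrying out the work, process both fractions from each thallus side by side, keep the interval from digestion to lysis constant, and use the same number of amplification cycles. Check the cDNA size profiles before making libraries. Because the samples are paired, include thallus as well as cell type in the DESeq2 model, and filter out genes with very low counts.

Rank the hits by shrunken fold change, abundance and agreement across all three thalli. The best probe targets will be well expressed in one fraction and close to absent in the other. Fold changes describe a transcript's share of the RNA pool, so they should not be reported as copies per cell. Take candidates from both directions into in situ hybridisation, with sense-probe controls, to establish where each is expressed in the intact thallus.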